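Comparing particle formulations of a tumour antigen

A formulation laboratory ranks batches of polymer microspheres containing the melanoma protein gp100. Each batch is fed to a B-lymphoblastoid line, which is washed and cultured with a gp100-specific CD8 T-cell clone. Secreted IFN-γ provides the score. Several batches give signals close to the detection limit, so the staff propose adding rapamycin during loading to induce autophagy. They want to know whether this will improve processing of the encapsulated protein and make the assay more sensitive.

The customary comparison is microspheres with and without drug, but this assigns every change in the coculture to processing. Rapamycin-treated B-cell lines can elicit less IFN-γ despite autophagy induction and thorough washing, even when given minimal peptide, which bypasses processing. Viability, uptake and surface MHC-I may all appear normal. The laboratory should therefore expect its weak signals to become weaker.

To examine processing, choose a batch whose signal has room to fall. Titrate it and the minimal peptide to similar responses below saturation, since surplus peptide conceals suppression. Test both with vehicle and every drug concentration. Within each experiment, calculate R = drug response / vehicle response for each antigen, followed by D = ln R(microspheres) − ln R(peptide). Test D against zero across independent experiments.

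Two reduced ratios with D near zero suggest general suppression. A nonzero D implicates processing only if labelled-microsphere uptake cannot account for it and suppression scales both arms equally. Evidence for the decrease is narrow, so each new formulation and cell line warrants a pilot.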